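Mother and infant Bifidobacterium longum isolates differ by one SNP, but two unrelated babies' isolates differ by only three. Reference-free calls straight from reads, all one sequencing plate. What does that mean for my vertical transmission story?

Your pair is compatible with vertical transmission, but one SNP isn't persuasive while unrelated babies differ by only three. Unrelated B. longum strains usually differ by thousands, so I'd suspect a technical cause first.

- The calls may cover too little of the genome. Low depth, or one poor or divergent sample, can shrink the shared k-mer set and compress every distance. If all pairs look close, this is likely. If you used SKA2 below about 30×, its default minimum k-mer count of 5 can discard many real SNPs, so choose --min-count with ska cov (about 3 at 20×) and rebuild, though that filter alone is unlikely to turn thousands into three. Drop samples that remain weak and recalculate pairwise, noting how many sites were compared.
- Cross-contamination or a duplicated sample could explain it if only a few pairs are close. Check for neighbouring wells, mixed alleles and reads in the blanks, and resequence suspect isolates.
- The babies may really share a strain, particularly from a probiotic or the same ward. Check supplement records for mothers and infants, and compare against commercial strain genomes, especially if these are subspecies infantis.

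The quickest test is to assemble one isolate from each pair, map its partner's reads with Snippy, and count SNPs, aiming for at least 30× depth and 90% of the genome callable. If the matches hold, regrow all four from stocks, then extract and sequence them separately, since mapping can't expose a duplicated sample.

Your story becomes convincing if the pair stays close and is clearly distinct from unrelated and probiotic strains. Direction needs timing too, ideally a maternal sample from before birth.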